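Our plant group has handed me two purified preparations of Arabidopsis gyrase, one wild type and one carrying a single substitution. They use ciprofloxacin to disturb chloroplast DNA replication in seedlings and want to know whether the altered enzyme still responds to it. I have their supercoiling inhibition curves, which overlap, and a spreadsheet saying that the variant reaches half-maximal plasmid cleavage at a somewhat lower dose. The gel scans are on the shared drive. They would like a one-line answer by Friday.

I should compare how much DNA each enzyme breaks at saturating drug, above its own background, before I write "sensitive". Ciprofloxacin poisons gyrase by trapping it on cut DNA. The half-maximal cleavage concentration, CC50, only tells me where an enzyme gets halfway to its own ceiling, and that ceiling could be barely off the floor. The overlapping inhibition curves do not help, since a drug can stall supercoiling while trapping few breaks. Everything I have been given would also fit a resistant enzyme.

First I will check that the titrations used matched enzyme and DNA concentrations and actually levelled off. I also need the drug-free activities, because a half-dead preparation would imitate resistance.

Then I will go back to the scans and express the linear band, which reports double-stranded breaks, as a percentage of input plasmid. I must not set each enzyme's strongest lane to 100%, as that would erase the comparison.

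For each replicate I will fit cleavage = baseline + A × c^h / (CC50^h + c^h), where c is drug concentration, h is the Hill slope and A is net maximal cleavage. Each enzyme gets its own no-drug baseline, since this can reach 10–15%.

The number for Friday is A(variant)/A(wild type), with its uncertainty across replicates. If both A and potency are preserved, I will say sensitive. A markedly lower A or higher CC50 supports biochemical resistance. A loss of around fivefold or more would be marked, but no cutoff is validated, so I will call a smaller loss a partial response. If A is tiny, I will distrust that low CC50. If the scans are unusable, my answer is "potency retained, classification undetermined".

This reasoning rests on a few bacterial enzymes, so I will suggest checking otherwise identical seedlings, bearing in mind that any second sensitive target could hide resistance.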